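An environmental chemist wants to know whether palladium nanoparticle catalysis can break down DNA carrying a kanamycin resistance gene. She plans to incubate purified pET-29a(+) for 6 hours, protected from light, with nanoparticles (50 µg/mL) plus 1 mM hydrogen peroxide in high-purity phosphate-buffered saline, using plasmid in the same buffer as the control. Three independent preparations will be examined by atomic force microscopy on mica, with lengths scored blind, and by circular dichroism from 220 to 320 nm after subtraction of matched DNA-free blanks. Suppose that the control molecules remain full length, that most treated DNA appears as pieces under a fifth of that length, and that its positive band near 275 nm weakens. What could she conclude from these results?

The treated sample differs from the control in two ingredients, so the first question is whether peroxide alone could produce the fragments. Hydrogen peroxide reacts very slowly with DNA and needs light or a redox-active metal to generate strand-breaking radicals efficiently. Here light is excluded, the plasmid is purified and the buffer is of high purity. Residual iron or copper could still introduce some nicks, but a nick only relaxes a supercoiled plasmid and leaves its contour length intact. Reducing a plasmid of about 5.4 kb to pieces under a fifth of that length takes more than five double-strand breaks per molecule, which would require roughly hundreds of random nicks. Trace metals with 1 mM peroxide and no added reductant are unlikely to achieve that in six hours, whereas palladium surfaces readily activate peroxide.

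A second possibility is that the particles bind or compact DNA, weakening the circular dichroism signal in a way that DNA-free blanks cannot correct. This could contribute to the change at 275 nm, which is not specific for cleavage. However, binding would tend to give clumps or fewer visible molecules, and would not readily explain a population of short, traceable strands.

She could therefore conclude that palladium nanoparticles with peroxide extensively fragment the plasmid under these conditions, most probably through palladium-catalysed oxidation. Microscopy provides the main evidence, and the weaker band is consistent with disrupted base stacking and helical structure. Peroxide-only and particle-only incubations would formally apportion the effect, with peroxide alone expected to leave the DNA essentially full length. Because the resistance gene spans only about 0.8 kb, some copies could survive on fragments approaching 1.1 kb, so claiming its elimination would require full-gene PCR and a transformation assay.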